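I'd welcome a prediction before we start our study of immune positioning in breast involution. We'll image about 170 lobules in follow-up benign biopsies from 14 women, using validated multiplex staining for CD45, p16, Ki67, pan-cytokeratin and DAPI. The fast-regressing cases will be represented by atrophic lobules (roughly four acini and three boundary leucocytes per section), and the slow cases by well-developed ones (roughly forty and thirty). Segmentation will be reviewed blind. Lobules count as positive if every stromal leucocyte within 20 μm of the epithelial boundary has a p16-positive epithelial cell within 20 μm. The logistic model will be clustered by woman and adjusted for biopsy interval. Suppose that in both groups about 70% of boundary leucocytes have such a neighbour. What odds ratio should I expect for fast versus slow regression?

Picture a leucocyte at the edge of a lobule just before fixation. It senses only its immediate surroundings, and it has a 70% chance of having a p16-positive neighbour whichever kind of lobule it occupies. Fixation holds it there. Its situation is the same in both groups, but its lobule scores positive only if all its companions also qualify, and it has two companions in one case and twenty-nine in the other.

Treating the cells as independent, an atrophic lobule is positive with probability 0.7 cubed, or about 34%. For a well-developed lobule, the probability is 0.7 to the thirtieth power, or about 2 in 100,000. Neighbouring leucocytes do share patches of p16 expression, and counts vary, so the real gap will probably be smaller. To erase it, though, each lobule's leucocytes would have to succeed or fail almost as one, which is implausible across forty acini. Clustering by woman and adjusting for interval leave this count effect intact.

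You should expect an enormous odds ratio favouring fast regression, roughly 20,000 under independence, with no difference in positioning behind it. With about 85 lobules per group, you would see around 29 positives against probably none, so the model will likely show separation and return an infinite or unstable estimate. Instead, model the number of leucocytes with a neighbour out of the total, clustered by lobule and woman, and compare it with p16 labels shuffled within each lobule. On your assumption, that per-cell odds ratio should be about 1.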